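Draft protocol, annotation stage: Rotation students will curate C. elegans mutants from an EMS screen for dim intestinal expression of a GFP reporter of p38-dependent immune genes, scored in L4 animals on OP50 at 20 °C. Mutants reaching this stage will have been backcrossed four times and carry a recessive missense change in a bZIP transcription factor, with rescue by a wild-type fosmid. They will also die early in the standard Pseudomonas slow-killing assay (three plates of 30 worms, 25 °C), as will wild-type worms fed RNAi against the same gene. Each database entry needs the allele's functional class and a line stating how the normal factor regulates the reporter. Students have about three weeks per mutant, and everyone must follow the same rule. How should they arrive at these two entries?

It is tempting to write "loss of function" and "activates the reporter", so let's see what supports that. Four backcrosses and fosmid rescue make an unrelated mutation unlikely. Recessiveness and rescue, however, tell us only that the wild-type copy prevails when present. They do not show that the mutant protein does nothing.

A missense bZIP protein may still be made, enter the nucleus, dimerise and bind DNA. Once there, it could be inactive, or it could be stuck in one of its normal states. If the factor represses until p38 signalling converts it to an activator, a protein that cannot respond would keep the reporter dim. Wild-type protein could displace it, giving us both recessiveness and rescue. Such switching is a real possibility in this pathway, where ATF-7 works that way.

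Does the RNAi result exclude this? It matches the mutant for death on Pseudomonas, but our entry concerns GFP in uninfected L4 animals. Losing a switch and jamming it could both prevent immune induction and shorten survival. More killing plates would not separate them, whereas removing the mutant protein would.

We should therefore have every student measure the reporter after RNAi against the factor in wild-type, mutant and p38-deficient animals, at L4 and 20 °C, against empty-vector bacteria. With a shared p38-deficient reporter strain, this fits within three weeks. If knockdown dims the wild type and leaves the mutant dim, we enter loss of function. If it brightens the mutant, we enter altered function with retained repression. The regulation line comes from the other two strains, with dimming in wild type supporting activation, and brightening without p38 supporting repression when signalling is off.

Students should verify knockdown before trusting an unchanged signal, and enter "unresolved" for other patterns. I am confident in this rule, without presuming which class any allele will fall into.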